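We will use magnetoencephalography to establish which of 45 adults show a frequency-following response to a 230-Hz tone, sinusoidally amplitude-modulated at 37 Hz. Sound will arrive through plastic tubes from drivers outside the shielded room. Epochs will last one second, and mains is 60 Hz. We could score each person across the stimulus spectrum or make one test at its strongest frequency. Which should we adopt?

Review. Most readers will worry about magnetic pickup from the drivers, but placing them outside the shielding largely answers that.

My concern is that the second option makes the commonest sign of a response compulsory. Such a rule concentrates its errors in unusual individuals, and those who remain make the expected pattern seem universal. Neurobiologists meet this when they recognise silenced synapses by a fluorescent marker: some terminals are silenced without visibly glowing, and get classed as active.

Your marker would be the 230-Hz carrier. Modulation also puts energy at 193 and 267 Hz, and someone following only those sidebands would be classed as a nonresponder. In scalp EEG, a few healthy listeners do have a detectable sideband response without a carrier peak, even though the sidebands are acoustically weaker. Differences in individual encoding may be responsible. The evidence is slight, and I can only suspect that the same holds for magnetic recordings.

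Please take the first option, restricted in advance to 193, 230 and 267 Hz, none of which is a mains harmonic. Compare each with the mean power of 20 nearby noise bins, using F(2, 40), and count anyone who passes at any target at 0.05/3. Run the whole rule on silent epochs to estimate false positives. Check both sidebands before recording a non-detection, and list the passing frequencies, which will reveal whom a carrier test would have missed.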